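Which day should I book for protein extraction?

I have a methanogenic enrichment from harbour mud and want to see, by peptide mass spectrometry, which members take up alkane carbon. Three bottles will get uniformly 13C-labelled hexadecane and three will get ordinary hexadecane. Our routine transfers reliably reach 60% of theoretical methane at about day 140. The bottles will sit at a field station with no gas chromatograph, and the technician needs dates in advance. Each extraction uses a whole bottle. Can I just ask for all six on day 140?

I would book six dates, with the labelled bottles later and further apart. Your 140 days describes growth on ordinary hexadecane. On the uniformly labelled compound, methanogenic cultures can run one or two months behind, even though ordinary carbon kinetic isotope effects are only a few percent. On day 140 you could have very little labelled protein, and you would be comparing a culture that is just starting with one in full activity.

1. Set T to 140 days, your usual time to target. Reserve incubator space for about 2T, or 280 days.

2. Harvest one unlabelled bottle each at 0.9T, T and 1.15T, which are days 126, 140 and 161.

3. Harvest one labelled bottle each at 1.05T, 1.4T and 1.7T, which are days 147, 196 and 238. This step matters most. The first bottle covers you if there is no delay, and the others cover a moderate or long one. You give up same-day replicates for a better chance of a usable pair.

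4. Include substrate-free bottles. At every harvest, have the technician record pressure and store gas samples from these and the harvested bottle before freezing its cells.

5. Analyse the gas before extracting protein. Conversion is moles of methane, minus the substrate-free amount, divided by 12.25 times the moles of hexadecane added.

6. Pair labelled and unlabelled bottles with the closest conversions, whatever their ages.

7. Look for peptide mass shifts relative to the matched control. Be cautious with any bottle that has plateaued, because cross-feeding carries label into organisms that never attacked the alkane.

If you can arrange regular gas analysis after all, simply harvest each treatment when it reaches 60%.

The evidence for the delay is limited and its cause is unknown, so these multipliers are planning judgements. Replace them with your own labelled timings next time.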